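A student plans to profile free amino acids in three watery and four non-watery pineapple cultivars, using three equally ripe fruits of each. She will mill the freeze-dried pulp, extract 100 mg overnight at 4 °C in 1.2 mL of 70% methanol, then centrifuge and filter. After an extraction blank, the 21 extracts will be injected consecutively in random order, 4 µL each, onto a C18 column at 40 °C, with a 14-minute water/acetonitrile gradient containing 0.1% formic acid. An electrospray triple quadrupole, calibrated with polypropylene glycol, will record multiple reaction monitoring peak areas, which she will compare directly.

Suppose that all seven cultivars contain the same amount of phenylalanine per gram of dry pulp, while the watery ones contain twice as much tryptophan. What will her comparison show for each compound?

Her peak areas reflect both the amount of each compound and how efficiently it ionises and is detected at that moment. With no internal standard, drift is worth considering, since polypropylene glycol calibration sets the mass axis without correcting response. However, the run should last roughly five to seven hours, over which changes of perhaps 5–15% would be ordinary. Random order spreads these across the nine watery and twelve non-watery extracts. To create or erase a twofold difference, drift would have to be much larger and happen to follow the groups.

Ion suppression could follow cultivar type, which randomisation would not fix. Pineapple extract is rich in sugars and acids, but these mostly elute near the solvent front. That matters for poorly retained amino acids, whereas phenylalanine and tryptophan are retained on C18 and emerge later. Their retention times and distinct transitions also make it unlikely that another compound would supply much of either signal.

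Her comparison should therefore show similar phenylalanine areas in all seven cultivars, within ordinary scatter, and tryptophan areas about twice as high in the watery ones. She can compare each compound across samples, although comparing the amount of one with the other would require standards.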